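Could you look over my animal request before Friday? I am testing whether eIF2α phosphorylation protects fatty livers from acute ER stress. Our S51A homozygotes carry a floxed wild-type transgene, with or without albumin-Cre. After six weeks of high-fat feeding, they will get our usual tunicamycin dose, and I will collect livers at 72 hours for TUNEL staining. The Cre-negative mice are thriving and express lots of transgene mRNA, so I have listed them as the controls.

Add Cre-negative heterozygous littermates carrying the transgene, and make them your controls. Your thriving homozygotes may be partial mutants, since even a nearly tenfold mRNA excess can add less than half again as much protein, leaving mostly S51A. An ordinarily survivable dose could kill them before collection and hide much of the pathway's contribution.

Evidence across lines is thin, so pilot both genotypes, with and without Cre, on your diet through 72 hours, with close monitoring and humane endpoints. Collect before any group deteriorates, and keep rescued homozygotes separate unless their signaling, injury, and survival match the heterozygotes'.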